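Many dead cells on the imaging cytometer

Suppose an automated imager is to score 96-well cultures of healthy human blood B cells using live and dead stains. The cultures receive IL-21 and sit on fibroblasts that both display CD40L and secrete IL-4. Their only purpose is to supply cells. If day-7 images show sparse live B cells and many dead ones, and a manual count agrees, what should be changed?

The usual response is to add more IL-4 or choose feeders richer in CD40L, but IL-4 itself lowers viability and yield in human blood B cells given CD40L feeders and IL-21, and a high-CD40L clone worsens the loss. Secreting feeders can cut the harvest by over half, and they keep supplying IL-4 after every medium change. Removing the source avoids this penalty and sacrifices IgE, which these cultures do not need. Restart on about 4,000 CD40L feeders per well from a line that makes no IL-4, with 10 ng/mL IL-21 as the only added cytokine.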